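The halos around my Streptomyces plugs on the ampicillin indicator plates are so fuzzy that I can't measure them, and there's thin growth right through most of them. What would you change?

My first change would be more ampicillin, freshly made. Assuming your indicator is a beta-lactamase producer, thin growth through the halos suggests that too little drug survives to finish it off. In order, I'd try these:

1. Titrate the ampicillin. Try your present level, twice, four and ten times that, added to agar below 50 °C, and keep the highest that allows a full lawn. With Klebsiella and penicillin G, weak producers can need 60 µg/mL instead of the usual 6, though ampicillin may differ. Use plates within a day or two.
2. Lighten the lawn. A heavy inoculum makes enough enzyme to swamp the inhibitor, so try tenfold fewer cells, seeded in a thin, even overlay for sharper edges.
3. Give the inhibitor a head start. Hold plates with plugs at 4 °C for two hours, then incubate and read at 14 to 16 hours, before survivors grow back.
4. Vary the plug age. Production may be weak or past its peak, so compare days 3, 5, 7 and 9.

You can test the first two together on eight plates, each with a disc of about 10 µg clavulanate. This strong control can give a crisp zone at levels too low for a weak producer, so judge by your plugs too. If only the plugs stay hazy at the highest usable level, production is probably the problem, so try another medium or culture supernatant in wells, though some strains produce only on agar. Include a plate without ampicillin to reveal ordinary antibiotic activity. If even clavulanate stays hazy, switch to an indicator with a sensitive enzyme such as TEM-1.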